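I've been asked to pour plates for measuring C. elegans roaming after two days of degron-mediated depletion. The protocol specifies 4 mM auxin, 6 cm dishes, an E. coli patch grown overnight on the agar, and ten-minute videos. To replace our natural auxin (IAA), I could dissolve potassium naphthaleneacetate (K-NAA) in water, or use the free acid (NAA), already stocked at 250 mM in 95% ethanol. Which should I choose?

Both deliver the same ion, but whichever I add also reaches the organism that feeds my animals. Pushing one ingredient high can leave something else insufficient, and the consequences are easily misassigned. Ammonia-oxidising archaea come to mind: on extra ammonium they can stop growing earlier than expected, probably because they use up the pyruvate that clears their peroxide.

What I could run short of is lawn. Worms change their movement as food dwindles, so I might film a search for dinner and report it as the effect of losing a protein.

That reasoning can't pick the bottle for me. What does is a qualitative observation: at 4 mM, lawns grow better on aqueous K-NAA than on either acid from ethanol. Whether solvent, acid form or both are responsible is unknown, so both belong among my variables.

I'll choose K-NAA, adding 16 mL of 250 mM stock per litre of agar at about 50°C, and compare identically seeded lawns before adding worms. But I won't retire IAA yet, as the two can give different phenotypes and neither is reliably superior. Before trusting a faint or absent roaming effect, I'll pilot both, with untagged animals, plain controls for K-NAA and ethanol-matched controls for IAA.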